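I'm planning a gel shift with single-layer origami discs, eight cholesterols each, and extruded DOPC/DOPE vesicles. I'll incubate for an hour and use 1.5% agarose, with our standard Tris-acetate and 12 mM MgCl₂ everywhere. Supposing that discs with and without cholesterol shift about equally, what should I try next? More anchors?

**Best answer**

First examine whatever is abundant and common to both samples. Minor chemistry becomes major at high concentration. For example, ascorbate supplied as an electron donor can dissolve a photocatalytic dye's active aggregates, probably by displacing their counterions.

Your candidate is magnesium, which can attach bare DNA to zwitterionic membranes and so hide perfectly good anchors. Other groups' experience is inconsistent, so confirm this by comparing anchor-free discs with and without it.

Don't merely spike in NaCl, since sodium escapes in the wells and the tank resupplies magnesium. Filter-exchange the discs into 50 mM HEPES, 500 mM NaCl, pH 7.6, check their shape by microscopy, and make vesicles in that buffer. Cast and run in magnesium-free 0.5× TAE on ice. If bridging was responsible, anchor-free discs should stop shifting.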